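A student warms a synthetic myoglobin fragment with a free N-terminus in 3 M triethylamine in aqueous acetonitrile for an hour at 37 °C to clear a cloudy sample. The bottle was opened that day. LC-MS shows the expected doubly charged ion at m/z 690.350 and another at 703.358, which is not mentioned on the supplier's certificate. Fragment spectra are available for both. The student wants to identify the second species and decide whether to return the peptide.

Such data arise when acetaldehyde carried in triethylamine condenses with a peptide amine to form a Schiff base. Even unopened or distilled reagent can contain enough.

**Question 1. What supports that assignment?**

The spacing of 13.008, multiplied by the charge of two, gives 26.016 Da, matching a net gain of C₂H₂. Shifted b ions with unchanged y ions would place it at the N-terminus. Trimethylamine and tripropylamine would instead add 12.000 and 40.031 Da.

**Question 2. What should the student change?**

Another new bottle may do the same thing. The student should add n-propylamine at 7–9 mol% of the triethylamine, here 0.21–0.27 M, and wait 20 minutes at room temperature before introducing peptide. The primary amine ties up the aldehyde.

**Question 3. Should the peptide be returned?**

It should first be tested without triethylamine, with untreated base and with pretreated base, alongside an acetaldehyde-spiked positive control. If only untreated base and the spike produce the peak, the reagent is responsible. This check matters because evidence for the remedy is limited, and adduct levels depend on conditions and workup.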